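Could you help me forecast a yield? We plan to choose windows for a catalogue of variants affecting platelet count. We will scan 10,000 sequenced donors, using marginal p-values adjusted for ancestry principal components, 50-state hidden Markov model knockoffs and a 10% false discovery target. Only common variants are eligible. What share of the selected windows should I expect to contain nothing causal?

Population stratification is the usual concern, but your ancestry adjustment already addresses it. I would look instead at using modelled decoys to judge a score that absorbs its neighbours' effects. If the model weakens the ties between neighbours, irrelevant originals outscore their decoys, and mistakes go uncounted. That probably happens to null windows linked to platelet variants, so your catalogue may be more than 10% false. No general formula says how much more.

Hidden Markov model knockoffs can miss their target with marginal scores, even for common variants at 50 states. Sequential regression knockoffs meet it in similar simulated settings. Build five sets jointly, regressing each dosage on correlated neighbours outside its tightly linked cluster, plus their existing knockoffs, and adding permuted residuals to the fit. For your forecast, put hundreds of simulated traits through that generator and your score together, using the donors' genotypes. Average the share of selected windows lacking a causal variant, with empty lists counted as zero.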